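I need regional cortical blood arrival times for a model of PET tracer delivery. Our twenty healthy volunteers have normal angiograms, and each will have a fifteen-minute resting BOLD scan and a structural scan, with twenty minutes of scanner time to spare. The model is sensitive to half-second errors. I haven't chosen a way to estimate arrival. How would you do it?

Narrowed arteries would normally be my first concern, but the angiograms cover that. The catch is that your handiest timing measurement records the tissue's reaction, while your model needs delivery. Whenever reaction speed varies more than delivery time, a map of delays mostly describes the reacting tissue.

Healthy cortical arrival differences reach about half a second, whereas vascular responses vary by seconds. Feeding BOLD lags into the model would probably make tracer arrive too late in association and watershed cortex, by more than you can tolerate.

Those lags most likely reflect local hemodynamic response timing more than a signal moving with the blood. A simultaneous trigger can create similar lags, and because individual networks show them too, taking out the global signal won't reliably isolate or remove that contribution.

Spend most of the spare time on multi-delay arterial spin labeling, and take arrival times from that. Since other labs' results are mixed, check the BOLD interpretation with a short wide-field checkerboard run, 6 seconds on and 24 off. Correlate its centered lag map with the resting map over activated voxels. If they agree, treat the resting lags as probable response timing and keep them out of your arrival term.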